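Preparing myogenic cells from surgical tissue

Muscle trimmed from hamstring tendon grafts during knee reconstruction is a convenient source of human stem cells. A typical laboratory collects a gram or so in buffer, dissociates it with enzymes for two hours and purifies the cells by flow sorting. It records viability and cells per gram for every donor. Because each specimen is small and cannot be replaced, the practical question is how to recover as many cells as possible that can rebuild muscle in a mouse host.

Prolonging digestion seems the natural way to recover more, but dissociation itself switches on p38 and JNK, kinases that promote premature activation and death. Cooling the finished suspension does not reverse this. The essential measures are to inhibit both from collection onwards and to limit warm incubation to about 40 minutes.

On the day, supplement solutions from DMSO stocks. The 1× mixture is 10 µM SB202190 (p38) with 2.5 µM SP600125 (JNK).

In theatre, place the specimen in HBSS with 0.2% BSA, antibiotics and 0.1× mixture. Mince it in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), CaCl₂ (0.4 mM), MgCl₂ (5 mM) and 1× mixture. Hold it at 37 °C with gentle agitation every 10 minutes. After 20 minutes, allow the fragments to sink and draw the liquid into ice-cold HBSS/BSA at 1×, sparing the freed cells further exposure. Digest the remainder in fresh solution for another 20 minutes.

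Combine the fractions, pass them through a 40 µm strainer and centrifuge for 10 minutes at 300 × g. Lyse erythrocytes for 10 minutes at 1× and wash at 0.1×. Label for 45 minutes on ice, then collect live, lineage-negative cells positive for CD29, CD56 and α7-integrin. Unlike their mouse counterparts, these are CD34-negative. Maintain 1× during labelling, sorting and collection.

The procedure rests mainly on mouse work. Human evidence is thin and does not separate the inhibitors' effect from that of timing, so divide a specimen and process half with DMSO alone. Successful protection lowers phospho-HSP27 and phospho-c-JUN after digestion, preserves PAX7 and CALCR transcripts, and improves viability and yield. FOS induction and an early fall in PAX7 protein persist regardless. Where release is poor, use a time course to find the briefest sufficient incubation.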